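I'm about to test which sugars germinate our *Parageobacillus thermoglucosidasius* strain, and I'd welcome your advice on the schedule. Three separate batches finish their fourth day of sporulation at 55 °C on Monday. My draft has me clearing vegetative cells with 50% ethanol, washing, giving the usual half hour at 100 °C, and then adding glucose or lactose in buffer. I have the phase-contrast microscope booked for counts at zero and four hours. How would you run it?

Choose one of those two treatments. Each activates these spores, yet ethanol followed by heat can almost abolish germination, so both sugars could falsely appear inactive. Either give 50% ethanol for one hour at 25 °C, wash four times with water and skip the heat, or wash only in water, heat at 100 °C for 30 minutes and chill on ice.

The evidence covers few strains, so first divide each batch into untreated, ethanol-only, heat-only and ethanol-then-heat portions. Test them with and without 100 mM glucose, and adopt a single treatment that responds.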